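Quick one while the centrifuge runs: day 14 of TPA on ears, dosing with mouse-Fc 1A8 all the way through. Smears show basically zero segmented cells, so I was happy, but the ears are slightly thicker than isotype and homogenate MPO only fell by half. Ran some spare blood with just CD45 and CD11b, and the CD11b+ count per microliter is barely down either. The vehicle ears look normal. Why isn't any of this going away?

Most likely, monocytes have filled the gap: mouse-Fc 1A8 can raise them in blood and inflamed skin despite complete depletion. Immature neutrophils are also possible. Both are CD11b+, contain MPO and lack segmented nuclei. TPA also drives edema and epidermal growth directly, so thickness needn't depend on either.

If there's blood left, add CD115, Ly6C and Siglec-F and compare counts per microliter with isotype. Monocytes are CD115+, while escaping neutrophils are CD115-negative, Siglec-F-negative and Ly6C-intermediate. Keep it cold to preserve CD115, and don't trust surface Ly6G, which your 1A8 masks. Recheck the smears for bands and rings, too.

If monocytes are up, they could hide a neutrophil effect, so repeat with rat 1A8 and its own isotype. It depletes less well, so verify neutrophil loss and unchanged monocyte counts in blood and ear. Adding CCR2 blockade is another option. If it's young neutrophils, shorten the depletion window or use a CXCR2 antagonist. Fix some ear today for H&E, F4/80 and S100A9 to separate hyperplasia from infiltrate.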